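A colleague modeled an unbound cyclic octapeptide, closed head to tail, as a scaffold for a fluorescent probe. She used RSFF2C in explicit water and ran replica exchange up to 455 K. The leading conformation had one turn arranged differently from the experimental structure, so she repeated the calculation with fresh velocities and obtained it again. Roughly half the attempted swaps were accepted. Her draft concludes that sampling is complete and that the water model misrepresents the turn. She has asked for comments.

Rerun with a hotter ladder before keeping that conclusion, holding the force field and solvent constant. Set the ceiling high enough that the turn rearranges repeatedly in both directions, as judged from its backbone dihedrals along continuous replicas. Then see whether the leading conformation loses population at 300 K. A loss points to a kinetic trap.

The existing repeat cannot settle this, because fresh velocities leave every barrier in place. RSFF2C derives from Amber14SB, and with either one, a concerted flip of adjacent ψ angles can remain out of reach at 455 K. Good swap acceptance shows that neighboring temperatures overlap in energy, which can be true of a ring that never changes shape.

Two further controls should be run one at a time. One uses simulated tempering as the sampler. The other compares Amber14SB with and without Amber96 ψ terms.

If the odd turn prevails even when it forms and dissolves freely, criticism of the model is justified. Meanwhile, the draft should call torsional trapping likely but unconfirmed, since detailed evidence for this mechanism is narrow.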